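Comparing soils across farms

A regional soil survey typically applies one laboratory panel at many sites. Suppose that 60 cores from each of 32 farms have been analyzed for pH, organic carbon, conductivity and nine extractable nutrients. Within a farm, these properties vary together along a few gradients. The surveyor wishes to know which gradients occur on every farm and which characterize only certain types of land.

The natural first attempt is to run a PCA for each farm, rotate the results, and accept components as equal when Tucker's congruence reaches .95. However, every solution carries its own sampling error, and rotation may leave general and local gradients entangled. Exactly shared components usually fail after varimax and often fail after rotation to maximal congruence. A coefficient of .89 is thus weak evidence of a difference.

Common and cluster-specific simultaneous component analysis builds equality into the model and measures what it costs. A truly shared gradient costs almost nothing.

1. Standardize the variables within each farm.
2. Set the total component count Q, ideally from soil science. Scree plots often suggest too few, so try their second choice too.
3. Represent farm i in cluster k as Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. C has Q−s common columns, Bₖ has s specific columns, and scores are uncorrelated with unit variance within farms.
4. Partition the farms. Derive initial values of C from pooled data and Bₖ from cluster residuals.
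5. Calculate the singular value decomposition Xᵢ[C, Bₖ] = UDVᵀ, giving Fᵢ = √nᵢ·UVᵀ for nᵢ cores. Regress all data on common scores to renew C, and cluster data on specific scores to renew Bₖ. Alternate to convergence.
6. Transfer each farm to its best-fitting cluster and refit until none moves. Use 25 random partitions and one from the all-specific model, keeping the best. Select the cluster count by a scree test on all-specific fits.
7. For every s from 0 to Q, calculate R(s) = 1 − residual SS/total SS. Select the maximum of [R(s)−R(s−1)]/[R(s+1)−R(s)], and view the curve, since the ratio excludes endpoints. For Q below four, choose the smallest interpretable s at which fit levels off.
8. Rotate C and each Bₖ separately, and report C as shared.

When Q is known, the split is usually right. When everything must be estimated, expect the full model to be right only about half the time, so compare starts and nearby solutions. The model also cannot describe correlations between common and specific scores.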